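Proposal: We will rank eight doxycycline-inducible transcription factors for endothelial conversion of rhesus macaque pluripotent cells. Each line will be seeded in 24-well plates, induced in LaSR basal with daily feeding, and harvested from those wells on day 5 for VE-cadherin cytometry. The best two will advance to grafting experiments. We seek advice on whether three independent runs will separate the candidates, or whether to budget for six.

Review: The number of runs depends on what is being repeated, and here every candidate meets just one set of culture conditions. Where candidates differ in the conditions they need, such a design measures how well each suits the routine. Repetition narrows the error bars around that answer without making it any more general.

Your routine is one base medium and no passage. A strong factor that does badly under it would lose six times as surely as three, and never reach grafting. In human cells this is a large effect, for unknown reasons. Sparse replating can take SOX17 from a few percent VE-cadherin-positive cells to over 40%, and exchanging LaSR basal for plain DMEM/F12 can roughly triple ETV2 conversion. I can only suspect the same in macaque cells, so it needs a direct check.

Please keep three runs, and spend the remaining effort on testing medium and passaging before ranking. Induce each factor in LaSR basal, mTeSR and plain DMEM/F12, holding maintenance medium and added growth factors constant. On day 2, dissociate half the wells with Accutase and replate at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. These human settings are starting points. Leave the other wells undisturbed, include uninduced controls, and add further runs only for candidates that remain close when each is scored in its best condition.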